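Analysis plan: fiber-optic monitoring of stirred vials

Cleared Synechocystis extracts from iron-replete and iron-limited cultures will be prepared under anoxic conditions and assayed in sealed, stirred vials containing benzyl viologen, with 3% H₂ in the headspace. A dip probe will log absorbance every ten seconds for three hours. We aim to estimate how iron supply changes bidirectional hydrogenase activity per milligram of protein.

Before entering a vial, each extract will be desalted into anoxic phosphate buffer, measured for protein, and adjusted to 0.5 mg/mL with 2.5 mM fresh reduced glutathione. Sealing out air may be insufficient, since untreated extracts can stall in about half an hour and peak at roughly half the treated rate. Iron conditions will be compared on blank-corrected rates per milligram over the earliest and steepest 30 minutes and at 120–150 minutes. Because the gain varies, we will first verify it in these vials using untreated, desalted, and desalted-plus-glutathione shares of one extract.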